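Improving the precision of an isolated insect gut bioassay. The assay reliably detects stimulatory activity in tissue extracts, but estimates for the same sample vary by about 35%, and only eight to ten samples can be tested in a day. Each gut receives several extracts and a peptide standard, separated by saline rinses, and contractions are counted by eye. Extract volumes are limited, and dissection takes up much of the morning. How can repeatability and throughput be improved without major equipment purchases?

The biggest gain will probably come from bracketing each extract with a standard, because gut sensitivity differs between preparations and drifts with repeated dosing. Establish a standard curve, then give a half-maximal standard dose before and after every one or two extracts. Dilute extracts to roughly match it, since responses near the plateau give poor estimates, and report peptide equivalents averaged across at least three guts.

Next, film contractions with a phone or USB camera and score them blind or with ImageJ. Keep bath volume, temperature and timing fixed. A reasonable start is 20 to 30 minutes of equilibration, then two minutes of baseline, two minutes of exposure and three rinses. Measure the increase over baseline, randomize sample order, and retire guts whose standard response shifts by more than about 25%.

For throughput, film four to six guts together in 50 to 100 μL Sylgard wells, covered against evaporation. This saves extract and lets you dose one while others recover. Test whether guts survive overnight in cold saline, which could free the morning.

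Run aliquots of one pooled extract daily to track precision. If that varies while the standard repeats well, suspect peptide loss or interfering material, and try low-binding tubes and C18 cartridge cleanup.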